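Fluorescent synapse counting is meant to show where a cortical neuron receives inhibition. By custom, a contact counts only if it displays the protein gephyrin. Real synapses lack detectable gephyrin more often on cell bodies than on dendrites, so the map shifts toward dendrites, however many neurons are measured.

Whenever a compulsory criterion fails unevenly across a structure, it becomes a way of sampling by place, and replication just makes the wrong answer more precise.

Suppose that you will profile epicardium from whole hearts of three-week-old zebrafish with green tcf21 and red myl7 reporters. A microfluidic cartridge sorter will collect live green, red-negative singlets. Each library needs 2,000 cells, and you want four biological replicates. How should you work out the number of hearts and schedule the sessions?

Hearts per library depends on cells per heart, and that figure rests on a compulsory criterion. Demanding no red is equivalent to demanding gephyrin, with heart regions in place of neuronal compartments. At 96 hours, some ventricular epicardial cells in tcf21:NLS-EGFP; myl7:mCherry-CAAX fish are weakly red, so this gate depletes them and probably favours the outflow tract. The cause is unknown, and juveniles need their own check. If they behave likewise, all four replicates will share the bias. Schedule the work in this order:

1. Image intact three-week hearts, counting double-positive cells by region in single confocal sections.
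2. Run a pilot sort with nonfluorescent and single-colour controls, and compare its double-positive fraction with the imaging.
3. Keep the double positives if they are epicardial. Retain strict gating if epicardium lacks red signal.
4. Divide 2,000 by the yield per heart under that gate, and book four independent pools of at least that size.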